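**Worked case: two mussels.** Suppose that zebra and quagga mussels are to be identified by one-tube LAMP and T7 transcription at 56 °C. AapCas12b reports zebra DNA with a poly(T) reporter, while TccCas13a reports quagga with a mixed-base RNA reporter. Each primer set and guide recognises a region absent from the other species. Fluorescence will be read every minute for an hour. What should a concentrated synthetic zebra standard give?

**Solution.** Related species raise fears of a guide recognising the wrong target, but the quagga region is absent from this standard.

Recognition, however, is only half of detection, and the signalling steps also take place in a common solution. However selectively a catalyst is switched on, it then acts on any acceptable substrate within reach, including one intended to announce something else.

The zebra standard will switch on AapCas12b and light the DNA channel. TccCas13a should remain idle, but its reporter is exposed to the active enzyme. Any error will thus be an extra quagga signal, which in a survey would record an invasion that had never occurred.

It is an experimental fact that activated AapCas12b can cleave the mixed-base RNA reporter and spares poly(U). Experience with combined assays is inconsistent, so the second channel must be measured before it can be trusted. Run the zebra standard alone in the complete mixture, alongside no-target, quagga-only and two-target reactions. Subtract the no-target background and divide by each channel's highest corrected signal.

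If zebra alone leaves the RNA channel at baseline, the pairing can stand. A stray signal that requires activated Cas12b and persists without Cas13a calls for a different reporter. In that event, confine TccCas13a to an internal control, verify that HheCas13a gives a usable one-pot signal with screened primers and guides, and assign quagga to HheCas13a with 1 µM poly(U) reporter.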